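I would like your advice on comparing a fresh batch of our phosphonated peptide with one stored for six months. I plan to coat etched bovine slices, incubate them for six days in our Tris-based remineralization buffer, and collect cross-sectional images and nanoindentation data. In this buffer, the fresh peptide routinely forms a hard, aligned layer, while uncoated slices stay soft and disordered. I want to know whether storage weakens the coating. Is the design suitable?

Yes, it is. A change to artificial saliva is called for when buffer might conceal a coating's ability to order mineral, as happens at three days with two related peptides on bovine enamel. Your fresh peptide already produces aligned, hard mineral in this buffer and your controls do not, so the assay can detect the activity you care about. Run fresh, stored and uncoated groups together, with etched-only and sound enamel as hardness references. Keep your buffer, and judge the stored batch by how closely its layer and hardness match the fresh one.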